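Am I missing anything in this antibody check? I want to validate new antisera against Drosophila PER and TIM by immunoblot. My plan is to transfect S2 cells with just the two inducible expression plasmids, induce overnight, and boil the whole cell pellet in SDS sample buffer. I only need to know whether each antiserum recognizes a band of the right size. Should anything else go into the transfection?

Transfecting just PER and TIM is the standard approach, and its weakness is that nuclear entry can be slow and partial, depending on the S2 subline. That matters when you are timing entry or need the proteins in nuclei. For those jobs you would test full-length importin α1 against empty vector, since it speeds and improves entry in at least one sluggish subline.

You are boiling the whole pellet, though. Nuclear and cytoplasmic protein end up in the same tube, so PER and TIM only have to be expressed. Added importin is unnecessary for your question.

I would do it this way.

1. Transfect one culture with PER and TIM and another with the same total amount of empty vector. If you have spare wells, include each construct separately to check whether either antiserum recognizes the other protein.
2. Induce all the cultures together, so that the negative control receives the same treatment.
3. Collect similar numbers of cells, wash them in cold PBS, and lyse them promptly in SDS sample buffer with reducing agent. Heat the samples and shear the DNA if they are viscous.
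4. Load equal cell equivalents on a low-percentage or gradient gel. Both proteins are large, so allow enough transfer time and check the membrane with a total-protein stain.
5. Block and probe replicate membranes with a few dilutions of each antiserum. Include preimmune serum if you have it.
6. Look for a band near the expected size that appears with the matching construct and is absent from the vector lane. Phosphorylation can shift or broaden these bands. If your constructs are tagged, an antibody to the tag will confirm both expression and band position.

Keep your transfection as it is and make the lysate with the two plasmids you have.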